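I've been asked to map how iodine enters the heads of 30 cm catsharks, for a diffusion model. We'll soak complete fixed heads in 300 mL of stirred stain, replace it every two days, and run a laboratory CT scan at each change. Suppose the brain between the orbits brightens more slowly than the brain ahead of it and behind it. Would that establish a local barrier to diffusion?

I'd be treating brightness at one spot as a record of that spot alone, while its surroundings are changing too. With a broad X-ray spectrum, that fails near intense absorbers. They harden the beam, and the space between them reconstructs as less dense than it is.

Here the lenses will be loading heavily with iodine throughout the series. Their deepening shadow could offset part of the brain's real gain, and I'd fit too low a diffusion coefficient. Thick regions can truly lag, but these scans wouldn't separate a lag from a shadow, and converting to Hounsfield units would only rescale both. No barrier would be established.

The lenses need to be gone before the first soak. After the baseline scan, I'll open each eye slightly at the corneal border, divide the suspensory ligament and accommodatory muscle, and withdraw the lens without traction. I'll keep the eye cups in place and the braincase shut, then register each scan to the baseline and inspect the orbits for streaks before fitting a model, which must allow for stain entering through the incisions and no longer being taken up by the lenses.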